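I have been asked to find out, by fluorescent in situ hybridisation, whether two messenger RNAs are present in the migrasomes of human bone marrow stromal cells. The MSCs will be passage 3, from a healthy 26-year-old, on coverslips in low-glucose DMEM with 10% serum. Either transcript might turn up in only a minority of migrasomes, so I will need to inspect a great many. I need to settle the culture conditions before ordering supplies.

What limits me is how many migrasomes each cell offers at fixation. Fibronectin is the customary coating, but these cells carry more at 24 hours on poly-L-lysine. Laminins, collagen IV and uncoated glass fall short of it too. A firmer grip on the fibres might be the reason, though that is speculation and my choice doesn't depend on it.

So I'll coat coverslips with poly-L-lysine at 5 µg/cm², with a first-run set on fibronectin at 5 µg/cm², and fix at about 24 hours. I won't wait for a build-up, because on fibronectin the number per cell drops between 24 and 72 hours. The ideal time on poly-L-lysine is still unknown.

Before spending probe, I'll stain spare coverslips with fluorescent wheat germ agglutinin and confirm the swellings with TSPAN4, taking fibronectin as the positive control. I'll count at least 50 cells per coating and repeat in an independent culture. If poly-L-lysine gives the higher count, the hybridisation goes on poly-L-lysine. Otherwise I'll go back to fibronectin.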